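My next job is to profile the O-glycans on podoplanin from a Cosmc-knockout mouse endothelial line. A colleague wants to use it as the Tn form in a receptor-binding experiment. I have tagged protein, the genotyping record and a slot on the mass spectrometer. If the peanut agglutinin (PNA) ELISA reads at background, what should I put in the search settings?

I still need core 1 in there, since an unlisted glycan can't be found. MS shows minor glycopeptides assigned as core 1 on a MUC1 reporter from COSMC-knockout HEK293 cells engineered for core 3, and PNA ELISA apparently misses them. That varies between labs and isn't established for mouse podoplanin, so I'll check ours. I'll allow Hex1HexNAc1 alongside HexNAc on serine and threonine, requiring single-residue placement by electron-transfer fragmentation. If my colleague needs core 1 absent, a C1galt1 knockout is workable, and I'll verify its protein by MS.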